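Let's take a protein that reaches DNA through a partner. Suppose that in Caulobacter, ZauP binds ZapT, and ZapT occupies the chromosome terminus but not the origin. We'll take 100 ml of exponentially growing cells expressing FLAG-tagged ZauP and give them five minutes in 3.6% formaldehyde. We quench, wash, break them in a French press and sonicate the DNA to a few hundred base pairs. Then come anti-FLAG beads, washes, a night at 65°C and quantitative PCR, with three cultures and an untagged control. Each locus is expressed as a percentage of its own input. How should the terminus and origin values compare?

Your signal depends on formaldehyde preserving a chain from ZauP through ZapT to DNA. It makes both protein–protein and protein–DNA cross-links, so this is feasible, although needing two links lowers recovery. Five minutes at 3.6% is a reasonable way to capture such a complex, and the night at 65°C will release the DNA for PCR.

I did consider whether that dose could fix unrelated DNA to ZauP or to material that sticks to the beads. To give you a false result, though, it would have to favour the terminus several-fold over the origin. General cross-linking should raise recovery at both loci and, if anything, shrink the contrast, while the untagged control will reveal any locus preference in bead background. ZauP does sit at midcell near the terminus, so some capture by proximity is possible. But formaldehyde bridges only molecules that are nearly touching, and a brief fixation followed by shearing to a few hundred base pairs should favour DNA actually held in the complex.

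Copy number is the other consideration, since replicating cells contain more origins than termini, by up to twofold in Caulobacter. Expressing each locus as a percentage of its own input removes that difference.

You should therefore see a clearly higher percentage of input at the terminus than at the origin, with the origin near background and both loci low and similar in the untagged strain. Absolute recovery will probably be lower than if you pulled down ZapT itself. That result would show that ZauP associates with terminus DNA, as your model predicts. If you also want to demonstrate that ZapT is the bridge, repeat it in a zapT deletion, where the enrichment should largely disappear.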